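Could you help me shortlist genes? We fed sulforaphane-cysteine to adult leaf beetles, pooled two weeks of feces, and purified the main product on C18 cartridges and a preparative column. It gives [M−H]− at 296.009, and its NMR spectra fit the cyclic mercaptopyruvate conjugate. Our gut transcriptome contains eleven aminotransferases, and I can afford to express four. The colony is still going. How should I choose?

Hold the gene order, because the family is still open. Your hydroxy compound can arise during cleanup from a 4-amino analogue that still carries the cysteine nitrogen, which an aminotransferase would have removed.

1. Most importantly, inject fresh fecal extract with no cleanup, beside extract from beetles on a precursor-free diet. Look for m/z 295.025 eluting before 296.009 on reversed phase.
2. Repeat after each purification step. A shrinking amino peak with a growing hydroxy peak reveals conversion.
3. Feed conjugate prepared from [¹³C₃,¹⁵N]cysteine. Expect gains of four daltons for the amino form and three for the hydroxy form. Both land at nominal 299, so assign them by retention time.
4. Test gut extracts for oxygen and keto acid dependence, following both products over time.

Retained ¹⁵N would put enzymes that oxidize amino groups first, plausibly L-amino acid oxidases. Return to your eleven genes if fresh samples and short incubations lack the amino form and turnover needs a keto acid. This conversion is documented in just one beetle species, with no enzyme identified, and transamination might run alongside it.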